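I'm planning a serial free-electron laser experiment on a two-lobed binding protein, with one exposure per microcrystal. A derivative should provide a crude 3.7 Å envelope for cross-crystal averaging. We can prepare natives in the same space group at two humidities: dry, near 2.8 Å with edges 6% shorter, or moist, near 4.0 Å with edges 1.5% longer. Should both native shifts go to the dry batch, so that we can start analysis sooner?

Accumulated radiation damage needn't drive the schedule, since each crystal meets only one brief pulse.

I'm more concerned that your whole analysis would hang on the sample most changed from your reference. A treatment that improves order can also alter shape. When two versions of a flexible object are merged through one rigid alignment, the mismatched regions wash out, and measuring them more precisely doesn't help.

Drying removes roughly 17% of your cell volume and could close or twist the lobes. You might go home with excellent amplitudes and no way to phase them. In conventional crystallography, this kind of motion probably accounts for failed averaging with shrunken crystals. The evidence is sparse, so treat it as a possibility to check in your microcrystals.

Give the first shift to a complete, well-measured moist set. With such weak phases, the nearer cell is the better first partner even at 4.0 Å. Apply density modification to the derivative map, draw the mask around any plausible helices, and average with consistent indexing and an operator starting near identity. Better connectivity and new secondary structure should tell you whether it's working.

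Collect the dry batch in the second shift, and put it last in the analysis. Cut the improved map into lobes and use each as a molecular-replacement model against the dry data. Their relative placement should reveal any closure, and together they can supply starting phases for building at 2.8 Å.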